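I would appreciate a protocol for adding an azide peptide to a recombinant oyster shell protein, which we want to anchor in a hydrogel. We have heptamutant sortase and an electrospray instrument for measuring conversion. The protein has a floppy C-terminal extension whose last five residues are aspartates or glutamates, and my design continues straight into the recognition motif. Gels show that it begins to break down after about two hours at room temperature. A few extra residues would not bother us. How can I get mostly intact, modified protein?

Change the construct before optimizing the reaction. An acidic stretch touching the motif can hold back ligation however floppy the extension is, and your protein will not survive a long wait.

1. Insert a ten-residue glycine-serine spacer between those five acidic residues and the motif. This is the decisive step. One glycine is often the better choice for staying near native, but it takes hours to approach full conversion. The longer spacer may get you there in about half an hour. Include the standard glycine on the far side of the motif too.

2. Set up a small reaction at room temperature. Reasonable starting conditions are 50 µM protein, 10 µM heptamutant sortase, pH 6.8 and 50 mM NaCl. Chilling it to protect the protein will also slow ligation.

3. Add the actual azide peptide at the level you will use in production. The half-hour estimate assumes 10 mM triglycine, a 200-fold excess, and a smaller excess may give slower or poorer conversion.

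4. Collect samples at 30-minute intervals for four hours. The early ones will guide your stopping time, while the later ones will reveal hydrolysis and breakdown.

5. Integrate the deconvoluted mass peaks and compute P / (P + S + H), where P is product, S is substrate and H is hydrolyzed protein. An acetonitrile adduct at +41 Da belongs with its parent peak. Check a gel as well, because this ratio does not measure general degradation.

6. Scale up, stop as soon as product reaches its plateau, and purify promptly.

7. Before making hydrogels, compare the modified and native proteins in a functional test, such as mineral binding.

This guidance rests on little more than one acidic stretch, one enzyme variant and one buffer. Nobody has established how many acidic residues cause trouble, so trust your pilot over my timings.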